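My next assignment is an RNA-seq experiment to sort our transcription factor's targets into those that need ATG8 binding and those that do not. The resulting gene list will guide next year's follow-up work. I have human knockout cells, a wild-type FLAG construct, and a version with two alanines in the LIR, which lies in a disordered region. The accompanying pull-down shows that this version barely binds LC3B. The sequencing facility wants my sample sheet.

The natural design is to sequence knockout, wild-type and alanine-mutant cells, then label whatever the mutant restores as ATG8-independent. But it could still bind most other paralogs and work normally, putting dependent genes on the wrong list. The sample sheet has to wait for a validated mutant.

I'll add a deletion spanning the core and C-terminal flank, starting one residue before the aromatic position and ending eight after it. Then comes the decisive experiment, in which all three constructs meet GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. I'll extract nuclei thoroughly, capture GFP, and divide eluted FLAG by input FLAG and captured bait. I need a large, repeatable drop for every paralog that wild type binds, with unchanged abundance, location and turnover.

Both mutants will be sequenced so I can see whether expression follows binding. This deletion strategy has been supported in just one protein, and removing residues could break something else. I'll therefore confirm DNA binding and deplete several paralogs individually. Dependent targets should respond more with wild type than with the deletion.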